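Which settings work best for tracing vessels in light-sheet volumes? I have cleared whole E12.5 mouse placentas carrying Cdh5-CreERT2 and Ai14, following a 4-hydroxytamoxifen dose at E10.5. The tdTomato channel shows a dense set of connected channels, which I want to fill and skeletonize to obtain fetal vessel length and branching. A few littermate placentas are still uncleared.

No setting will make that channel specific to fetal vessels. With this induction, tdTomato appears in sinusoidal trophoblast giant cells and syncytiotrophoblast I, which surround maternal blood, as well as in fetal endothelium. Only a thin unlabeled sheet, syncytiotrophoblast II, separates the red compartments. Whole-organ imaging may blur that gap, so your skeleton can include maternal channels and join them to fetal ones.

Section a spare placenta first. Stain MCT1 for layer I and MCT4 for layer II, and examine both with tdTomato on a confocal. Look for reporter in the MCT1 layer and a dark MCT4 band beside it. You need both antibodies, since MCT4 by itself makes trophoblast look negative. Confirm the fetal side with Endomucin on an adjacent section.

For the volumes, immunolabel Endomucin or CD34 in far red, verify antibody penetration, and skeletonize that signal. Use tdTomato only to ask what fraction of the identified endothelium recombined.

Don't apply a blanket correction to existing reconstructions. The evidence is sparse, and there is no established figure for the excess.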